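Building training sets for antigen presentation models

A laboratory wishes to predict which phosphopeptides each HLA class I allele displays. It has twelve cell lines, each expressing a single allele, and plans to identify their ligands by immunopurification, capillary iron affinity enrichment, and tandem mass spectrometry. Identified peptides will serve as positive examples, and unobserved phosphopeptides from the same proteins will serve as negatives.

Ligand lists arise from peptides that survive preparation and then ionize. Conventional C18 desalting distorts both stages, since hydrophilic ligands may go unretained and co-eluting detergents and polymers weaken the signal. A model trained on such lists can mistake these losses for an allele's preferences.

Hydrophilic interaction chromatography (HILIC) reduces the problem at the bench. Peptides are applied to a conditioned 10 µL polyhydroxyethyl aspartamide tip in 90% acetonitrile buffered with 20 mM ammonium formate, pH 3. A 100 µL wash of the same mixture removes contaminants, and 100 µL of 50% acetonitrile/0.2% acetic acid, applied twice, recovers the ligands.

Two precautions protect the subsequent Fe-NTA enrichment. Benzonase (100 U/mL) with 2 mM MgCl₂ at lysis destroys capillary-blocking DNA. Two esterifications in anhydrous 3 M methanolic HCl, performed in a fume hood, keep carboxylates off the iron. Each is limited to 15 minutes to minimize byproducts.

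Evidence favoring HILIC remains preliminary, and clean preparations may gain less. Before training, process one eluate both ways and compare the number and hydrophobicity of the identified phosphopeptides.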